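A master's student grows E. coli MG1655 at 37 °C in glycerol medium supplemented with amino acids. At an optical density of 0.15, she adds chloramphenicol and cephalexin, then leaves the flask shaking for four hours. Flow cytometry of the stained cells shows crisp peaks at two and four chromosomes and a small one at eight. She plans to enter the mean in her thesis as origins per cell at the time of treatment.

**1. What does her mean represent?**

It is an upper limit, possibly about a quarter too high. Chloramphenicol blocks translation rapidly but permits initiation for longer than rifampicin.

**2. Why are the peaks still crisp?**

Rounds begun after treatment also finish, moving cells neatly into higher peaks.

**3. What should she do?**

She should repeat with rifampicin (300 µg/ml) and cephalexin (36 µg/ml) for four hours, then sum each chromosome number times its cell fraction. Since labs report inconsistent effects, she should check by giving half that culture her original treatment instead.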